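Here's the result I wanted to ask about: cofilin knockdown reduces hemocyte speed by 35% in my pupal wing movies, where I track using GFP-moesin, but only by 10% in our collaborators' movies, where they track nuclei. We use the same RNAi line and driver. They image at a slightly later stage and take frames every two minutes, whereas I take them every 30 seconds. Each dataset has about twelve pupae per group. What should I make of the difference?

My best bet is that the measurements differ. Frequent GFP-moesin centroids capture shape changes and wiggles, which cofilin loss should suppress, whereas nuclei every two minutes mostly report translocation.

1. Retrack every fourth frame of your movies. If 35% falls towards 10%, sampling explains it. Compare net displacement over equal durations too.
2. Check the uncertainty, using pupae as replicates. Test the genotype by lab interaction, since these estimates may be compatible.
3. If the gap survives, image both markers together and track each. A difference implicates the readout. If both give 35%, repeat with nuclei alone, because the actin-binding moesin reporter could sensitise cells to cofilin loss. In pupal fat body cells, GFP-moesin can alter speed even when actin looks normal. Hemocytes may differ, so compare control nuclear speeds with and without it. If it shifts them, try LifeAct-GFP, checked the same way.
4. Match stage and rearing temperature, which can alter migration and Gal4-driven knockdown.

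Meanwhile, report each effect with its frame interval and marker.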